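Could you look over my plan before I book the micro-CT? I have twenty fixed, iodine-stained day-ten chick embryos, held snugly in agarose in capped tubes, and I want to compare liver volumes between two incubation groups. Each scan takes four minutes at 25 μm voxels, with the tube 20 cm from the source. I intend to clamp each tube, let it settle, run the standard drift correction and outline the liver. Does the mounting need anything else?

The usual routine is to clamp, wait and correct drift, and its weakness is that none of those steps stops tissue from deforming if it is heated during acquisition. That becomes a concern in submicron work, where a tiny, moist specimen sits close to the source for a long time and the target is one cell thick. There, you would put layers of reflective Mylar around the tube to turn away radiant heat.

Yours, however, is a brief, coarse scan at 20 cm. The tube will receive negligible heat from the source in four minutes, and micron-scale changes would not affect a whole liver outlined in 25 μm voxels. Go ahead with the mount you have.

Let the capped tubes reach the cabinet's temperature, fasten each firmly, and use identical settings for both groups. Apply your normal correction and inspect the first reconstruction for doubled edges, which could indicate a loose holder. Then outline the livers by one consistent rule. Staining can shrink tissue, so confirm that both groups were prepared alike and report the volumes as those of stained organs.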